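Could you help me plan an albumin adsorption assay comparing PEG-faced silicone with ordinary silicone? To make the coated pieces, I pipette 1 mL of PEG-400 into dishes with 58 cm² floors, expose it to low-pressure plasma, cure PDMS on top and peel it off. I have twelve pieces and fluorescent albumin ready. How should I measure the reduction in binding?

First check water contact angles, because your pieces are probably bare silicone, near 115°. Your PEG was about 170 μm deep. Above roughly 50 μm, the plasma-formed skin fails, probably because its wrinkles cannot rest on the floor.

Remake them with 20–30 μm. Plasma-activate and weigh each dish, flood it with PEG, and drain it under vacuum, facing downward at 35°, for about an hour. Reweigh, adjusting drainage until 0.13–0.20 g remains. Apply plasma and cast only on matte, closed skins. Compare albumin binding once rinsed faces read about 20° or less.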